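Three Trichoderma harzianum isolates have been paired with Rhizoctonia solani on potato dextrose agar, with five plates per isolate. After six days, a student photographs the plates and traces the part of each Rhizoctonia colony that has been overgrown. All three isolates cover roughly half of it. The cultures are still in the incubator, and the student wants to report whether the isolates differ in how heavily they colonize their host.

Harvest each Rhizoctonia colony whole and count its Trichoderma DNA copies by absolute qPCR. A tracing records only area, so an isolate that forms a thicker mat, or advances along the agar underneath its host, can score the same as a much weaker colonizer.

Collect everything growing inside the host's outline, from the overlying Trichoderma down to the layer touching the agar. Plugs and light scrapes can miss patchy or buried hyphae. Weigh, freeze and homogenize each harvest, then extract a weighed portion.

Use Trichoderma-specific primers that give no signal with Rhizoctonia alone and whose target has the same copy number in all three isolates. Fit Cq = a + b × log10(copies) to tenfold dilutions of a known standard, and convert each reading with N = 10^((Cq − a)/b). The colony total is N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass).

Compare log10 totals, treating plates as replicates. A higher total indicates heavier colonization, although it does not prove that the host was killed.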